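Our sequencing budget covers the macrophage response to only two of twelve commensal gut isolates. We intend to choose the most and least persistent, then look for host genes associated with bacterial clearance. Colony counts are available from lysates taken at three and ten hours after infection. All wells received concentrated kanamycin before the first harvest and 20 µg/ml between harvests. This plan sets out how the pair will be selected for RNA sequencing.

A ranking drawn straight from these counts could spend the budget on two isolates that differ only in kanamycin sensitivity. Macrophages pinocytose the drug, and seven hours at a dose that hardly kills in medium can still lower intracellular counts. Sensitive isolates lose more, so host genes could be linked to clearance that the host never caused. With no established correction factor, selection must rest on new counts from antibiotic-free incubations.

1. Killing over time will be measured for all isolates in culture medium. We will adopt the lowest dose that eliminates every isolate within one to two hours.

2. Inocula will be plated, and cells infected for one hour at roughly one bacterium each. Three washes and a two-hour kill will follow.

3. Wells in 24-well plates will be washed three times with 1 ml of warm drug-free medium. Baseline wells will be lysed and plated. The others will receive 500 µl of complete medium without kanamycin, penicillin or streptomycin.

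4. Supernatants will be plated after washing, twice during incubation and just before harvest. At ten hours, monolayers will be inspected, washed, lysed and plated.

5. Supernatant colony-forming units (CFU) per well must remain small relative to lysate CFU. Gut isolates can grow quickly, and doubling every 30 minutes permits roughly 16,000-fold growth in seven hours. Substantial regrowth will prompt a better kill and washes, periodic medium replacement or a shorter incubation for the whole panel.

6. Isolates will be ranked by final CFU / baseline CFU. Percentage uptake, 100 × baseline CFU / inoculum CFU, will be reported separately.

7. The drug's effect on these organisms is unknown, so the proposed pair will be retested with and without maintenance kanamycin. A gap that requires the drug and follows sensitivity will disqualify the pairing.

Sequencing will proceed only for a reproducible drug-free difference, using RNA collected under those same conditions.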